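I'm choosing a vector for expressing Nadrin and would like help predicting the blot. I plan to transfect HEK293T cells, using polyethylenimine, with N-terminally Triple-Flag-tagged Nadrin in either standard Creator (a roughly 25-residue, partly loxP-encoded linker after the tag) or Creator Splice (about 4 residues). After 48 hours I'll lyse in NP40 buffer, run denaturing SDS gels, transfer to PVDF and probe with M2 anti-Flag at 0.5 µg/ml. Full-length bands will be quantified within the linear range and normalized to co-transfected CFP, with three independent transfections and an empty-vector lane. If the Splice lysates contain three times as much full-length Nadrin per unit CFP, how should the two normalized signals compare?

The blot will track protein amount provided that M2 detects both fusions about equally well, so the linker is the first thing to consider. Neighbouring residues can influence antibody binding, and a longer linker could conceivably mask a tag in a folded protein. Here, though, the proteins are denatured in SDS, M2 recognizes a short linear epitope, and both carry the same triple tag, most of which lies away from the junction. The linker would need to alter detection by tens of percent to shift your ratio noticeably, and about threefold to erase or mimic the difference. Neither is likely.

The extra 21 or so residues could also affect transfer, but they add only roughly 2 to 3 kDa to a protein of around 100 kDa. That should make a negligible difference on the same membrane. Any effect of the linker on expression or stability is already included in your stated threefold difference in the lysates.

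I would expect the CFP-normalized Splice signal to be about three times the standard Creator signal, given that you are quantifying within the linear range. The Splice band may run very slightly faster, although the shift could be hard to resolve, and the empty-vector lane should lack that band. Your plan is suitable as it stands, and that result would favour Creator Splice for yield of soluble, full-length Nadrin.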